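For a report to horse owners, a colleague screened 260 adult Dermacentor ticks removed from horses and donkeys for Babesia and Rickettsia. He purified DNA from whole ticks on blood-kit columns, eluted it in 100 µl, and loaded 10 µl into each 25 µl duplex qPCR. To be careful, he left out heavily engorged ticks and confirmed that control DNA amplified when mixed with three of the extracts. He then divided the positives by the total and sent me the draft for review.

The negatives need more support before he reports prevalence. Ticks that have attached to a host can inhibit qPCR despite column purification, and excluding swollen ones does not remove the risk. The effect tends to be all or nothing, with some extracts losing a target entirely and others giving normal Cq values. Three successful extracts therefore say little, and success for Rickettsia does not clear Babesia.

The evidence for this is narrow, concerns Ixodes, and is mixed between laboratories. He should check his own ticks and chemistry as follows.

1. Select 40–50 test-negative extracts representing horses, donkeys and every feeding stage in the survey. Unfed colony ticks cannot stand in for them.
2. Add both targets to the master mix, at 10,000 copies each per reaction.
3. Test each extract at 2, 5 and 10 µl per 25 µl, alongside a spike-only control.
4. Count outright failures separately for each target, and compare Cq with the control. The count is the decisive result.
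5. Accept only a volume with no failures. Plan on 2 µl of undiluted extract, and go lower if that fails. Zero failures in n extracts gives an upper 95% limit of about 3/n, or 6% for 50.
6. Retest, in duplicate at the validated volume, every negative obtained at a larger volume, and then recalculate prevalence. He should not simply adjust by the spike failure rate, because choosing negatives enriches for inhibited extracts.

Less template does cost sensitivity. With N copies in an eluate of volume V and a total tested volume v, the chance of detection is at best 1 − exp(−Nv/V). For 100 copies in 100 µl, that is 86% with one 2 µl well and 98% with two. If lighter infections matter, he can add wells, or keep screening at 10 µl and repeat all negatives at 2 µl.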